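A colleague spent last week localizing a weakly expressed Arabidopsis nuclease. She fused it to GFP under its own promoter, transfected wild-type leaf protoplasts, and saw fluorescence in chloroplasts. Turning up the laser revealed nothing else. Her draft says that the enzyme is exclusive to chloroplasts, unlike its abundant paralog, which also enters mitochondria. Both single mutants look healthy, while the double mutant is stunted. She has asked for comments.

The word "exclusive" may wrongly rule out mitochondria. While an abundant, redundant paralog is present, a scarce protein can stay invisible in one compartment even at high laser power. She should transfect the same construct into wild-type and verified paralog-knockout protoplasts in parallel, using a mitochondrial dye and matched settings. A UBIQUITIN10-driven fusion in wild type provides a second test. Mitochondrial signal in both tests supports targeting, whereas signal after overexpression alone could be mistargeting. Her draft should state which conditions revealed each location, because the mutant cannot establish wild-type amounts.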